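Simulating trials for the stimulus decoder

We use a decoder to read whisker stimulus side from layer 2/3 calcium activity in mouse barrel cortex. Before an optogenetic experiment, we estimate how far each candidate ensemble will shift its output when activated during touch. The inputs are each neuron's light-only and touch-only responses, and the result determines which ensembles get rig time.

1. Label targets by side preference and responsiveness on independent trials, because suppression during touch depends on tuning.

2. Give well-driven contralateral cells their full light-plus-touch sum. They add about linearly, and discounting them would understate the decoder's contralateral evidence.

3. Give untuned and ipsilateral-preferring targets that sum minus 0.1 ΔF/F, because the shortfall falls on them. Then run the decoder.

4. Before trusting the ranking, compare each class's sum with real, interleaved combined trials, since support for this correction is limited and its size may vary between rigs.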